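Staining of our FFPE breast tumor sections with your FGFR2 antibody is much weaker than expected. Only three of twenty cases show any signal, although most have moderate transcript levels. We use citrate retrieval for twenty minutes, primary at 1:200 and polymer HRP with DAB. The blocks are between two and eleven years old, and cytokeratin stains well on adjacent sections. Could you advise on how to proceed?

My best bet is that citrate retrieval and a 1:200 dilution aren't giving you enough sensitivity. Good cytokeratin staining is reassuring, but keratins are so abundant that they stain under conditions that would miss FGFR2.

Take one positive case and two negative cases with good transcript levels, and compare citrate with Tris-EDTA at pH 9, for 20 minutes at 95 to 100°C followed by 20 minutes of cooling. For each buffer, try the primary at 1:50, 1:100 and 1:200 overnight at 4°C, keeping the DAB time constant. Use charged slides baked for an hour at 60°C, since breast sections lift easily at high pH. Include a no-primary control and, ideally, an FFPE pellet of FGFR2-amplified cells such as SNU-16 or MFM-223. These express very high levels, so choose your final conditions on the tumors, looking for membranous and cytoplasmic staining with little background.

The next possibility is antigen loss. Stored sections deteriorate much faster than blocks, so trim past the exposed face and stain within a week of cutting. Check whether your three positives are among the newest blocks, and compare core biopsies with matched resections if you can, since cores are usually better fixed.

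Some cases may also have little protein. Strong FGFR2 staining occurs in only a minority of breast cancers, and moderate bulk transcript levels can partly reflect normal ducts or stroma. Clear staining of normal ducts beside negative tumor would support a true negative.

If the pellet stains strongly but the tumors remain faint, add a linker or tyramide amplification step. If the pellet is also weak, send us the lot number, your protocol and images so that we can investigate the antibody and confirm that its epitope covers the IIIb isoform, which predominates in breast epithelium. For cases that remain unresolved, use a second FFPE-validated antibody against a different epitope, or RNA in situ hybridization with a housekeeping probe to check RNA preservation.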